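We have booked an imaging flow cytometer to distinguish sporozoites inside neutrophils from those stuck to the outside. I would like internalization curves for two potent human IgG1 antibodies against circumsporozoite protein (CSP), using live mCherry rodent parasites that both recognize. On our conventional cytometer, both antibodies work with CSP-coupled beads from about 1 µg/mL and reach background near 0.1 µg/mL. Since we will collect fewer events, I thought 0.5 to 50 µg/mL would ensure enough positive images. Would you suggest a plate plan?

An image of an internalized sporozoite arises when antibody on its surface engages enough neutrophil Fc receptors to trigger engulfment. Live parasites can reach that point at a few ng/mL, far below what beads require, possibly because native CSP is so dense and repetitive. Changing the cytometer does not alter this. Your proposed range would probably miss the rising curve and could fill the gallery with parasites killed by antibody.

Give each antibody a row at 125, 25, 5, 1, 0.2 and 0.04 ng/mL. Include wells without antibody and, if available, an N297G version, which should give background uptake. In a fixed volume, opsonize about 10,000 parasites per well for 25 minutes at 37°C. Spin them together with as many neutrophils, allow 25 minutes more, and acquire images. Separately, test parasite viability at the top dose without cells.

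These doses rest on little direct evidence, so treat the first booking as range finding. Uniformly high internalization calls for more dilution, whereas a curve still rising calls for higher doses with viability checks. If events are scarce, pool replicate wells.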